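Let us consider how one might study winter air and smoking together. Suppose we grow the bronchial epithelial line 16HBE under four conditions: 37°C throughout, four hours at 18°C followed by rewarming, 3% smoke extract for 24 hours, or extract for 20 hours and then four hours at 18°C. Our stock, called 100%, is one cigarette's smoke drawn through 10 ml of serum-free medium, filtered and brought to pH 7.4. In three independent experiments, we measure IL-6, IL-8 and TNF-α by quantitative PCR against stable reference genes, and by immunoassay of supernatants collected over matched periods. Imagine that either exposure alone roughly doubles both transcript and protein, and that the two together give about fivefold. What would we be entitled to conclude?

The obvious reading is that cold and smoke each stimulate cytokine production, and that together they do more than either alone. We might wonder whether we are merely watching injured cells spill their contents. For that to explain the result, however, protein would have to rise through leakage, whereas we find a matching rise in transcripts against stable reference genes. Losing cells would not readily produce that agreement, and our neutralised extract, diluted to 3%, barely alters the medium's pH or nutrients.

We can also size up the combination. Two doublings would give threefold if their increments added, and fourfold if their effects multiplied. Fivefold exceeds the first, although three experiments are unlikely to distinguish it from the second.

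The straightforward reading therefore holds. In 16HBE cells, cooling and smoke extract each increase expression and release of IL-6, IL-8 and TNF-α, and cooling smoke-exposed cells gives a substantially stronger response, apparently greater than the sum of the separate increases.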